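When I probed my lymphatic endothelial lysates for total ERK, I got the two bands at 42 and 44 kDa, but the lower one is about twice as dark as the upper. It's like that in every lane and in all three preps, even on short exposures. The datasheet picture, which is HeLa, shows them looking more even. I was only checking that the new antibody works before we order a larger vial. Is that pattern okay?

Yes, that pattern is normal. The lower band is ERK2 (42 kDa) and the upper is ERK1 (44 kDa), and ERK2 is the more abundant of the two in many cell types, including endothelial cells. A ratio of about two to one is unremarkable.

Your blot needn't match the HeLa picture, because the balance varies between cell types, and a longer exposure can make datasheet bands look more even. Two bands at the right sizes, consistent across three preps and on short exposures, are just what you wanted from this check, so go ahead and order the larger vial and keep the same dilution.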